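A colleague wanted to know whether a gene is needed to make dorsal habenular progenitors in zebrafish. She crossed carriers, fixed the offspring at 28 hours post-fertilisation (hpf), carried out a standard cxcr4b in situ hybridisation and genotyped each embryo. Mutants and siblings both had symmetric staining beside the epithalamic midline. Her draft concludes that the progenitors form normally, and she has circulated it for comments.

Repeat the stain at about 36 hpf, score the habenulae apart from the pineal, and confirm with brn3a at 48 hpf. The symmetric signal at 28 hpf comes largely from pineal projection neurons. Habenular expression has either not begun or occupies a few cells on the left, so a mutant with no progenitors can match its siblings.

For the repeat, use fluorescent hybridisation with HuC/D immunostaining and a nuclear counterstain. Trace the pineal on dorsal confocal sections, then assess the tissue on each side of it. Interpret absence only if essentially all siblings of the same stage show habenular signal. That check matters because the schedule is approximate and assumes rearing near 28.5°C.

Loss of both habenular markers would support an early progenitor defect, provided that retinal cxcr4b and tectal brn3a show the staining worked. Normal cxcr4b followed by reduced brn3a would suggest a later problem.

Until then, the draft should read: "Epithalamic cxcr4b expression, probably pineal, is preserved at 28 hpf. Habenular progenitor formation remains undetermined."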